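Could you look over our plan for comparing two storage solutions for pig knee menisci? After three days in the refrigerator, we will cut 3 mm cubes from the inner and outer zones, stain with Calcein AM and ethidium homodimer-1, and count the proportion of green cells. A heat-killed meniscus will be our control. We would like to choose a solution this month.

First add freshly harvested controls for both zones. In dense tissue, even tiny cubes can show dead cells while living ones stay unstained, which your killed meniscus cannot reveal. In disc outer annulus, this turns roughly 90% viability into a few percent.

Stain fresh cubes with and without Collagenase P pretreatment (1 mg/mL, 37°C, 1 hour). If both zones exceed about 85% undigested, skip the enzyme. Otherwise, use it throughout, provided it brings fresh cubes to that level without reducing red counts in killed cubes. These checks matter because the recipe comes from bovine discs.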